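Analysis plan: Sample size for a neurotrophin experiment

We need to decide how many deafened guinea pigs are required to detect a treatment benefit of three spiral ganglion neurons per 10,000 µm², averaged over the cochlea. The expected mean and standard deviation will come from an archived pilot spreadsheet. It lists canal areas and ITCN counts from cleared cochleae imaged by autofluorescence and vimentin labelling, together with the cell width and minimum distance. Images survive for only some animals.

The scale of the pilot counts will be established before any power calculation. ITCN from the ImageJ website reportedly offers no threshold and uses 0.0, giving about 1.6 times the manual count. Proportional inflation of that size would raise the variance, and hence the animals needed to detect a fixed absolute difference, roughly two and a half times.

We will inspect the original installation and treat a missing threshold field as 0.0. Surviving images will be reanalysed with the UC Santa Barbara version at 0.1, which will also be used for the main experiment.

Pilot values obtained at 0.1 will need no conversion. Where values were obtained at 0.0 and the images are lost, each cochlea's mean density will be multiplied by 0.63. Because that figure is only weakly established, a blinded observer will count matching areas from all turns in the surviving images, and the ratio of manual to original automated totals will take precedence.

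Group size will then be calculated from the revised standard deviation, with version, threshold and correction recorded.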